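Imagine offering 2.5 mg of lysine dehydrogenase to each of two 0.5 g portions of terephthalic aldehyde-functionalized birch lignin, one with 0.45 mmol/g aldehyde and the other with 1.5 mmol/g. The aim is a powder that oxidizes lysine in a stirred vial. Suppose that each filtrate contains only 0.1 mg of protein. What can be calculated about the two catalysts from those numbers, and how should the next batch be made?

Begin with what each measurement counts. If P is the protein offered and S is the protein left unbound, uptake is U = (P − S)/P. Here U is 0.96 for both powders.

Let a be the free enzyme's specific activity, and f the fraction of it that bound enzyme expresses. The solid's activity is A = aPUf, so recovery relative to the activity offered is

R = A/(aP) = Uf.

The filtrate contains no information about f. With U close to one, almost the whole difference between preparations lies in this unmeasured term. You must therefore assay the washed solid.

The usual argument predicts that fewer aldehydes mean less multipoint distortion and a larger f. For lysine dehydrogenase on this lignin, the reverse holds: dense aldehydes give about thirty times the activity, although f remains small. Unfolding on exposed hydrophobic backbone is one candidate cause, and differing porosity is another. Either way, start at about 1.5 mmol/g.

Next, U counts both covalently attached and adsorbed protein. Lignin can adsorb most of an enzyme even with quenched aldehydes, so high U does not demonstrate bonding. For a covalent preparation, shake 0.5 g with 5 mL enzyme (0.5 mg/mL in 100 mM sodium carbonate, pH 10) for 3 h at 25 °C, filter, and reduce with 5 mL sodium borohydride (1 mg/mL) for 1 h. A portion reduced before enzyme addition gives the background adsorption.

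Finally, since U has no room to rise, further gains must come from f. A polyethyleneimine coating, which binds enzyme reversibly, doubles or triples the activity.

For the next batch, incubate 0.5 g dense lignin with 5 mL branched 60 kDa polyethyleneimine (10 mg/mL in 100 mM bicarbonate, pH 10) for 16 h. Filter, reduce as above and wash. Bind 5 mL enzyme (0.5 mg/mL in 10 mM phosphate, pH 8) for 1 h at 25 °C, wash, and report R.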